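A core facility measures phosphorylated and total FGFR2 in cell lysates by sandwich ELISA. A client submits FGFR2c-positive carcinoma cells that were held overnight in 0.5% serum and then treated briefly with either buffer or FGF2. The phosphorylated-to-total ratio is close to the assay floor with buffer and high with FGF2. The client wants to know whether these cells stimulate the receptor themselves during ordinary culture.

The ratio depends on both receptor responsiveness and ligand supply before lysis. Spiking in FGF2 tests only responsiveness. If the cells require serum to produce FGF2, overnight deprivation lowers supply, and the buffer sample reads low whatever the detector.

It follows that the main lysates should come from 10% serum, paired with starved ones. Measure endogenous FGF2 and the ratio in each, including FGFR inhibitor controls. A joint decline on starvation suggests a disrupted loop. That pairing is your check, as supporting evidence is limited and other cells can sustain FGF signaling without serum.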